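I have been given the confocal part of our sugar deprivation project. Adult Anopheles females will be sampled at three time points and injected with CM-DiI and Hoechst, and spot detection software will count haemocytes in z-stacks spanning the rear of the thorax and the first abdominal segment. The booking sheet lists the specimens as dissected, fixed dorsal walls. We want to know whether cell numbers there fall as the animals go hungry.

A quick run on those specimens would report too few cells. Flight muscle torn during dissection takes up CM-DiI, and the software will miss haemocytes lost in its glow. I cannot rely on optical sectioning or fixation to rescue them, since muscle and cells carry the same dye. I will therefore collect the stacks from uncut mosquitoes. After labelling, I will chill each female, secure her back upwards with wings aside and thorax uncompressed, and promptly scan through the cuticle, using identical boundaries at every time point. Any cutting can wait until the stacks are saved.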